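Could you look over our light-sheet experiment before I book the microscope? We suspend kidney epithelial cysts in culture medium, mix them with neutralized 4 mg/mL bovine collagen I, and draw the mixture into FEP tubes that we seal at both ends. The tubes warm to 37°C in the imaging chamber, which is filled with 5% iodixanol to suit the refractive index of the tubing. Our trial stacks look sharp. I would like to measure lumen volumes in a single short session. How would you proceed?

Let the collagen set in the warm chamber for 30–60 minutes, just as you normally would. Iodixanol can stop collagen I from gelling at only a few percent, but it has to be in the collagen solution to interfere with fibril assembly. Yours is outside a sealed tube, so there is no reason to change the recipe or the order of work.

Keep the mixture on ice while loading, avoid bubbles, and prepare tubes shortly before use so that the cysts spend little time enclosed. Once the gel has formed and the temperature is steady, align the sheet and focus through the tube wall. Cover the chamber where possible, since evaporation will shift the bath's index.

Choose cysts that lie clear of the wall, and acquire stacks extending beyond both poles with the same settings throughout. Segment each lumen, then multiply its voxel count by the calibrated voxel volume. Inspect some outlines against the raw slices, and summarize the volumes by independent culture, since cysts from one tube share a preparation.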